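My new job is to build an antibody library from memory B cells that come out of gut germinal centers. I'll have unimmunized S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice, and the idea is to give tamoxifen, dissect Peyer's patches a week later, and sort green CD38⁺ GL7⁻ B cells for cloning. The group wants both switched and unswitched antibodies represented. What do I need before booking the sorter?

I should characterize the green cells before cloning anything. The driver also labels activated B cells, and labeled Peyer's patch memory includes little-divided cells that might not come from germinal centers. Findings vary among labs, so I need our own pilot.

I'll stain IgD, IgM, CD80 and PD-L2, with tamoxifen-free mice for background. Mostly switched or CD80⁺ PD-L2⁺ memory, with few green CD38⁺ GL7⁺ IgD⁺ cells, would mean green is probably enough. Otherwise I'll sequence green IgD⁺ memory. Broad, substantial mutation would reassure me, while many near-germline antibodies would suggest a mixture.

An isotype gate would throw away the unswitched cells we want, so for a mixture I'll try crossing in the Vav-tTA, tetO-H2B-mCherry division reporter. My starting schedule is 2 mg doxycycline intraperitoneally, then 1 g/L in 5% sucrose drinking water for six days. I'll give 12 mg oral tamoxifen three days in and dissect three days later.

With follicular cells as my bright reference and germinal center cells as my dim one, I'll clone mCherry-dim green memory as predominantly germinal center-derived.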